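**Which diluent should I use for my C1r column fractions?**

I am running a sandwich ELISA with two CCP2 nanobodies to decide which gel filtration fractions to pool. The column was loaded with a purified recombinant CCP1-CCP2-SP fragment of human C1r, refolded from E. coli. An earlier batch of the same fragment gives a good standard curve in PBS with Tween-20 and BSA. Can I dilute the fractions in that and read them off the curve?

Yes, use your usual diluent for both fractions and standards. These nanobodies can run into trouble in serum, where calcium holds C1r in a complex with C1q and C1s that probably blocks their epitopes. There you would add 5 mM EDTA, because dilution alone may not release it. Your material is a purified bacterial product with neither partner present, so there is no C1 to take apart. Run two or three dilutions per fraction, interpolate those within the curve, multiply by the dilution factor and pool the peak.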